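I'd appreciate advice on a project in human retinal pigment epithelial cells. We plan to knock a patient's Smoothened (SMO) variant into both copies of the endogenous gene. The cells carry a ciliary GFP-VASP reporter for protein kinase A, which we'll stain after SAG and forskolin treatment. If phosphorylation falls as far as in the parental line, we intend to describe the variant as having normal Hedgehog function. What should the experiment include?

It should include GLI1 mRNA, since normal-looking suppression can't support that description alone. In mouse fibroblasts with inducible SMO, the mutant W622A/R632A/R633A suppresses the reporter while failing to induce Gli1. It isn't known whether this happens in epithelial cells or at endogenous expression, and findings vary among labs, so your own cells have to answer the question.

Run parental, SMO-knockout and variant cells with and without SAG, collecting both readouts. Check that the variant's ciliary level matches the parental protein's. Beforehand, find a forskolin dose that gives an intermediate response without SAG, and confirm that H89 blocks it. The fibroblast schedule of 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes is a starting point. Quantify phospho-VASP over GFP in GFP-segmented cilia, subtracting the surrounding background from each.

If SAG-treated parental and knockout cells don't separate, fix that first. Describe the variant as normal in these assays only if both responses resemble the parental ones. If it suppresses without inducing GLI1, report exactly that.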